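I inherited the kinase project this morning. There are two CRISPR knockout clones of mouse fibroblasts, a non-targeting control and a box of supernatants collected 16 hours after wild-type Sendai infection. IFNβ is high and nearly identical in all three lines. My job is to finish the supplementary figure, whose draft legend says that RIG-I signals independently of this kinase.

I can't keep that legend yet, because wild-type Sendai can drive normal interferon despite a missing contributor. The precedent is just one adaptor, so I need to check my own cells. I'll run established C- or V-deficient strains beside the original virus, plus Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Branches can fail separately, so I'll thaw that box for IL-6 as an NF-κB readout, and pair IRF3 dimers with early non-α4 IFNα transcripts for IRF7. Any defect needs rescuing with the kinase. Meanwhile, my legend will leave its role open.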